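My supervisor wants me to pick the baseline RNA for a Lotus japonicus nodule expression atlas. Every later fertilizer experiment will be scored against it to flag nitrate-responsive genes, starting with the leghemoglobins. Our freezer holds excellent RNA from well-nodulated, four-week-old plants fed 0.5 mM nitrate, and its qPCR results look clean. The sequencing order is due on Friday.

Nitrate too dilute to block nodulation can still lower leghemoglobin transcripts by around half within two days. That freezer RNA could therefore shrink the repression in every later comparison, leaving responsive genes unflagged.

I will postpone the order and make the baseline from inoculated plants raised entirely without nitrate. Same-age siblings will get 0.5 mM for two days as a separate atlas entry. For each gene, one minus their expression divided by baseline expression gives the fraction lost. Long-term feeding may differ, so I won't use that fraction to adjust the frozen samples.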